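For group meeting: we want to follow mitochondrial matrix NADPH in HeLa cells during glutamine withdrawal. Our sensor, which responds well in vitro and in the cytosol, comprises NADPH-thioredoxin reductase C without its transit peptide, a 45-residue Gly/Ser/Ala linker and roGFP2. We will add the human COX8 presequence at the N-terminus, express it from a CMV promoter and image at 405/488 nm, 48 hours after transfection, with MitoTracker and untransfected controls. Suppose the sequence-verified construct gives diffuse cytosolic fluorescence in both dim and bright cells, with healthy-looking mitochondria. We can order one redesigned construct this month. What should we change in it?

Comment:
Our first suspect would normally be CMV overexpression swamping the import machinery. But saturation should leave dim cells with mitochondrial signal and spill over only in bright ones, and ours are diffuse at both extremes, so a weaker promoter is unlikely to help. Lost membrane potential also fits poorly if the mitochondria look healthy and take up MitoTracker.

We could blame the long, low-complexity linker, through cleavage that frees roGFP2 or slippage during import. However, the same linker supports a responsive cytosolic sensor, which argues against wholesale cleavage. But does working in the cytosol show that it permits import? It does not, since that sensor never had to enter an organelle. The linker remains a suspect, although nothing in our images singles it out.

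What tips the choice could not be reasoned out, and rests on limited experimental evidence from reductase–roGFP2 fusions. A 45-residue linker can prevent mitochondrial accumulation, whereas about 30 residues allows it with a single COX8 presequence and preserves the NADPH response. The mechanism is not known. A stronger presequence is an untested remedy that risks leaving us with cytosolic signal again.

We should order the same construct with a 30-residue Gly/Ser/Ala linker, then verify colocalization with MitoTracker and a response to altered NADPH supply before starting glutamine withdrawal.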